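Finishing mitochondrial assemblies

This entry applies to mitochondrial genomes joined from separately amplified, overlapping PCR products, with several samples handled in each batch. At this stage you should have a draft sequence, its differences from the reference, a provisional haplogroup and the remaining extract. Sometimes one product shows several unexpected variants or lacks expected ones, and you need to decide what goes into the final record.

Retest both the disagreeing fragment and the rest of the genome from the original extract. Although that fragment is usually the foreign one, it may be the sole authentic piece, so repeating it alone cannot validate the assembly.

1. Look for another lineage that explains the extra and absent variants. A switch at fragment boundaries suggests an exchange, because mtDNA does not recombine.
2. Re-amplify and sequence the full fragment with its overlaps. Avoid old products, which retain any exchange.
3. Re-amplify at least one majority fragment and read lineage-specific sites. This is the step that exposes a wrong majority. Cover every fragment when DNA is plentiful.
4. Type each result separately, so that the majority cannot outvote it. If the outlier now matches a confirmed majority, replace it whole. If the majority shifts, resequence everything.
5. Record private variants only when both sides reproduce within one lineage. A lasting conflict may reflect contamination or nuclear copies.
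6. Inspect the final markers and overlaps, and trace the donor, whose assembly may hold the other half of a swap.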